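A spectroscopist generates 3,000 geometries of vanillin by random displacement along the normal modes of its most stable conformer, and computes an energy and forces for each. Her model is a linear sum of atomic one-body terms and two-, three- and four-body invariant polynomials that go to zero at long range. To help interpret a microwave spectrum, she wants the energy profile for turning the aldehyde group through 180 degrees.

Question 1. How are regression targets usually prepared, and what is wrong with that here?

Answer. Their mean is subtracted. Here that mean becomes the summed one-body energy, which is all that remains when the atoms separate, so the model treats atomization as free. This alters the surface beyond the sampled displacements. The aldehyde barrier can become an energy drop even though nothing dissociates.

Question 2. What should she do instead?

Answer. She should calculate each free atom in its ground spin state at the same level of theory and lock the one-body terms to those values. She then subtracts every atom's value from each total energy and fits the remainder with the forces, leaving centering and the intercept off. The polynomials must now build a deep well, which plausibly keeps the energy rising outside the data.

Question 3. Should a slightly lower test error for the centered fit change her mind?

Answer. No. That is expected, and held-out displacements probe only the neighborhood of the minimum. Because the evidence across molecules is thin, she should judge by reference calculations along the rotation itself.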